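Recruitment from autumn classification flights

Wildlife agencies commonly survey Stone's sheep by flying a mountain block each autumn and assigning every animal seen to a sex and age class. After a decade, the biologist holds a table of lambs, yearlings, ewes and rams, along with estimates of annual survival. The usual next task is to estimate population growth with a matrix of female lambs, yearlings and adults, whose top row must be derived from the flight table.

Dividing lambs by ewes and assigning the result to adults tends to underestimate growth. The recorded ewes often include yearlings of both sexes, and the proportion is neither known nor constant, whether or not a yearling class is reported. The evidence is mostly indirect, but a table can be screened by comparing its yearlings with the expected survivors of the previous year's lambs.

The remedy has two inseparable parts. The annual ratio is first defined as R = lambs / (ewes + yearlings of any sex), which confusion between those classes cannot affect. It is then applied once to adult females and twice to yearling females, the second time on behalf of yearling males. Thus 150 ewes, 25 yearlings of each sex and 70 lambs give R = 0.35, and 0.35 × (150 + 2 × 25) reproduces the 70.

After halving for daughters, the top row is [2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA], where the S terms are lamb, yearling and adult survival and R belongs to next autumn. The first entry is doubled because today's lambs will be that survey's yearlings, and it implies no breeding. The calculation assumes equal encounters with male and female yearlings and does not recover overlooked lambs.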